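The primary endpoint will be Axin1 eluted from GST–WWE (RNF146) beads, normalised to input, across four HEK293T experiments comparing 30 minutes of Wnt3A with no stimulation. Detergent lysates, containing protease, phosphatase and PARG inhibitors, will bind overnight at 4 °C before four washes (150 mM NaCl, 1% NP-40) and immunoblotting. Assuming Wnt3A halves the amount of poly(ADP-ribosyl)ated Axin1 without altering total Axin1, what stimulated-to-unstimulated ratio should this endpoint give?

The RNF146 WWE domain recognises iso-ADP-ribose, the unit spanning adjacent residues in a poly(ADP-ribose) chain. The beads therefore enrich the modified pool, and the Axin1 antibody reports how much Axin1 is recovered. With beads in excess and the blot in its linear range, the eluate signal should scale with the amount of modified Axin1. The input reports total Axin1, which is unchanged, so normalising to it corrects for differences in starting material without cancelling the effect.

The long incubation raises the question of whether the modification could change after lysis and erase the difference. Loss of chains is limited by the PARG inhibitor. New synthesis is not directly blocked, but tankyrase needs NAD+, which lysis dilutes by roughly tens of times to well below the enzyme's Km, and the reaction is slowed further at 4 °C. Too little new modification is expected to mask a twofold difference established in the cells. Incomplete capture and losses during washing should remove a similar fraction from both samples and cancel in the ratio.

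For each experiment, eluted Axin1 will be divided by its input, and the Wnt3A value divided by the matched unstimulated value. The four ratios will be summarised as a geometric mean with a confidence interval calculated on the log scale. Allowing for ordinary immunoblot scatter, the endpoint should give a stimulated-to-unstimulated ratio of about 0.5.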